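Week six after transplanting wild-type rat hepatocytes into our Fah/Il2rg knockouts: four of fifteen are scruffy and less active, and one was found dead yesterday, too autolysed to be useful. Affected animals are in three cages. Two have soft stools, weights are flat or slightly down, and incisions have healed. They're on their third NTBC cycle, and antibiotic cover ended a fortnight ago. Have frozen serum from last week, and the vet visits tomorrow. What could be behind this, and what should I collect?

I'd suspect opportunistic infection, probably enteric, after stopping antibiotics. Close behind is NTBC withdrawal injury, which can be severe in rats with little weight loss. Graft-versus-host disease from donor lymphocytes is less likely. Restart NTBC, give fluids and wet food, isolate those cages and phone the vet today. Recovery within days on NTBC favours withdrawal injury. In that case, pilot fixed cycles of seven days at 0.2 mg/L and four at 5 mg/L, rescuing early for illness or weight loss.

1. Before any antibiotics, collect faeces and oral swabs for culture and a rat pathogen PCR panel, plus faeces for C. difficile toxin. Serology is unreliable in these rats.
2. Run liver enzymes, bilirubin and creatinine on fresh and frozen serum, with a fresh blood count.
3. Necropsy the sickest promptly if it deteriorates. Culture heart blood and liver, freeze lung for Pneumocystis and rat polyomavirus 2 PCR, and fix gut, lung, kidney, spleen, skin, salivary gland and liver, adding FAH staining.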